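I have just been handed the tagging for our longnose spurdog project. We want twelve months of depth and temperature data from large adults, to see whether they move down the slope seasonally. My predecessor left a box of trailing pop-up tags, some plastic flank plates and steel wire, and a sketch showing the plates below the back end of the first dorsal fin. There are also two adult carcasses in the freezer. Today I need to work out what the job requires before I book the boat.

These records accumulate only while the fish tows the tag, so my wires must withstand a year of pulling. The sketch puts both in muscle. In common spurdog, that thin muscle lets wires creep outward, and tags can be lost around months six to seven. I could miss half the seasonal cycle.

What I need most is a front wire through the cartilage at the base of the first dorsal spine. I have no established depth to copy, so I will thaw a carcass matching our fish, find the cartilage and check the gap above the vertebrae.

If the anatomy suits, I will line up the front holes of the padded plates with the spine's base and push a hollow needle straight across, feeling for firmer tissue while avoiding the hard spine and backbone. The second needle goes parallel through muscle, one hole spacing behind. Then I will pull the wires through and secure everything.

This is untested in our species. I will log why each short record ended, watching especially for tags that surface with their plates.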